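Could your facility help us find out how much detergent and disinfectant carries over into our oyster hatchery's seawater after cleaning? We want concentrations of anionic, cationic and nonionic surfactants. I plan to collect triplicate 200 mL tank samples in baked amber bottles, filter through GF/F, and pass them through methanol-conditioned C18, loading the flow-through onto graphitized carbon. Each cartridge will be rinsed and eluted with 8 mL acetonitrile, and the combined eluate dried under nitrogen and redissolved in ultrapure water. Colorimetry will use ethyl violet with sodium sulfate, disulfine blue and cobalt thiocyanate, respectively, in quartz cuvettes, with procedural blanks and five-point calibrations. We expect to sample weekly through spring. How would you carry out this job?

The first thing I need is the mass that will reach each assay. If rinsed tanks contain roughly 10 to 100 micrograms per litre, 200 mL supplies 2 to 20 micrograms, divided among three tests. Ethyl violet and disulfine blue can work around the microgram level in small volumes. Cobalt thiocyanate generally needs tens to hundreds of micrograms, so it could read blank all spring despite real carryover.

Would the cartridges overload? Seawater brings perhaps a milligram of organic matter or less per sample, against a rough capacity of tens of milligrams for a 500 mg bed, so I doubt it. The seven grams of salt could disturb the dye chemistry, but the rinse should remove nearly all of it.

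The small amounts make surface losses more serious. Quaternary ammonium disinfectants stick to bottle glass, glass fibre and residual silanols on C18, which together could retain much of a few micrograms. Plain acetonitrile may not release them, and it can also leave anionic surfactants on graphitized carbon. Whatever is recovered then shares one aqueous extract, where anionic and cationic surfactants can pair with each other in competition with the dyes. A severalfold excess of detergent could therefore mask the disinfectant. Blanks and single-compound calibrations would reveal none of this, and these errors all make the water look cleaner.

I would keep the weekly schedule and make two changes. First, I would measure the cleaning products' cationic and nonionic ingredients by LC-MS, using separate unfiltered samples stabilised in the bottle with acidified methanol and internal standards. Second, before routine sampling, I would spike hatchery seawater with the products, singly and mixed, and carry it through both procedures, retaining ethyl violet for anionics only if recovery holds. I am fairly confident that the original method risks false reassurance, though the size of the underestimate depends on your products.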